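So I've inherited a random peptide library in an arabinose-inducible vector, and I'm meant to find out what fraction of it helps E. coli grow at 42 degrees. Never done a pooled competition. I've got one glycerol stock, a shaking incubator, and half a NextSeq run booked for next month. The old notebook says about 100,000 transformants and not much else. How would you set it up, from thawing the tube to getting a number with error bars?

I'd compete the pool at 42 and 37 degrees, each with and without arabinose, in four replicates. That separates heat-specific peptide benefits from general ones and from host mutations. First, sequence the vector and check the strain. It should be unable to metabolize arabinose, and both host and plasmid must tolerate 42.

Thaw the stock once, plate dilutions to count viable cells, and put at least ten million into 100 mL LB with antibiotic and 0.2% glucose to repress expression. Grow at 30 to 37 degrees to late log and freeze a dozen aliquots. Run a pilot now to check growth and your PCR. If you can, add about 1% barcoded empty-vector or early-stop clones, ideally dozens, as neutral references.

Start each replicate from its own aliquot, wash out the glucose, save a time-zero pellet, and split into the four conditions, using 0.2% arabinose for induction. Grow 25 mL cultures in prewarmed medium, diluting 1:100 at about OD 0.5 for three rounds, or roughly 20 generations. Transfer at least ten million cells each time, record ODs and freeze pellets. Check the temperature in a dummy flask. With one incubator, run the temperatures on separate days.

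Miniprep and amplify the inserts with about 15 to 20 total cycles, using staggered indexed primers and PhiX as your facility advises. Aim for 100 reads per clone, or ten million per sample. Four starting samples and 16 endpoints need 200 million reads, so confirm your allocation and drop the uninduced 37 arm if short.

Filter on starting counts only, then estimate each clone's log change per generation relative to the neutral references, or to library clones with very early stops. Mutation or library construction can create near-identical clones that pass filters and recur in every replicate, skewing the fraction and making its error bars too narrow. Unless the peptides are short enough to match by chance, cluster them by sequence, choosing a mismatch cutoff where membership is stable, and keep each family's most precisely measured member, regardless of its fitness.

Call hits that beat both the references and their uninduced counterparts at 5% FDR, using limma or DESeq2. Report hits over families tested, with an interval from bootstrapping families, and show the clone total and replicate spread too. Weak effects will be missed, and the fraction describes only families detectable at the start. Finally, reclone about 20 hits into fresh cells and adjust by the fraction that validate.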